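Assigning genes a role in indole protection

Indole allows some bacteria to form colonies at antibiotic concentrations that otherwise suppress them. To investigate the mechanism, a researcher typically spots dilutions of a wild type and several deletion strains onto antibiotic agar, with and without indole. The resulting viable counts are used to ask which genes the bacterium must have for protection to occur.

Each strain needs its own indole dose response. Mutation can displace the protective range in either direction, so borrowing the wild type's concentration can make a dispensable gene look essential, even after the antibiotic has been adjusted. Such shifts are known qualitatively, chiefly in Pseudomonas aeruginosa with ampicillin, and must be measured in other systems.

First select antibiotic doses giving similarly severe inhibition across strains. Test 0, 0.1, 0.25, 0.5 and 1 mM indole with and without antibiotic. For unresponsive mutants, include 0.05 mM, 2 mM where tolerated, and adjacent antibiotic doses. Enclose concentrations separately to contain vapour, and count at a fixed time.

At each concentration, express survival as the count with antibiotic divided by the count without it. Protection is log10 of the ratio of that survival to survival without indole. Treat empty spots as detection limits, note indole toxicity, and retest isolated survivors after growth without either compound.

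Repeatable protection at any concentration excludes a strict requirement. Only a flat response across tolerated concentrations, corrected by complementation, supports one within the range examined.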